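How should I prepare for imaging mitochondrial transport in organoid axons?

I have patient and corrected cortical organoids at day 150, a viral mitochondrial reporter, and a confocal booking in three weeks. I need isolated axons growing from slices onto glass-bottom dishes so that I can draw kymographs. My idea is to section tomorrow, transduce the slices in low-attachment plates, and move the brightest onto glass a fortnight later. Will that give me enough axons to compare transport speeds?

Cancel tomorrow's sectioning and do it on the day you plate. Your kymographs depend on slices gripping the glass, and a fortnight in suspension could leave you with bright tissue that washes away. Even a few days can be too long.

The intact organoids will probably have some central necrosis by then. That is an acceptable price, because the dead part usually drops away and the surviving ring can still send out axons.

Count backwards from your booking.

1. Seven days before, add the reporter to whole organoids, choosing the smaller ones from both lines. It will reach cells near the rim, and you will not have to hold slices for labelling.
2. Six days before, leave 0.1 mg/mL poly-D-lysine on the dishes overnight. Rinse and dry them afterwards.
3. Five days before, coat them for an hour at 37°C with Matrigel or with equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV, then rinse with saline.
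4. That same day, set the organoids in 3% low-melt agarose and cut at 200–250 µm in ice-cold buffered saline.
5. Give the slices just 1–3 hours in the incubator. Transfer those with healthy rims, holes or not, using a wide-bore tip, and add medium gently.
6. Two days later, change the medium and check that nothing drifts. If it does, review the time between cutting and plating before blaming the coating.
7. Look for processes by about the fourth day. After imaging, stain for axonal and astrocytic markers so that glial processes do not enter your speed comparison.

The timing advice rests on limited qualitative evidence, and the longest safe wait is unknown. If you cannot avoid a gap, first plate some slices from one batch fresh and others after that gap, and see whether both hold.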